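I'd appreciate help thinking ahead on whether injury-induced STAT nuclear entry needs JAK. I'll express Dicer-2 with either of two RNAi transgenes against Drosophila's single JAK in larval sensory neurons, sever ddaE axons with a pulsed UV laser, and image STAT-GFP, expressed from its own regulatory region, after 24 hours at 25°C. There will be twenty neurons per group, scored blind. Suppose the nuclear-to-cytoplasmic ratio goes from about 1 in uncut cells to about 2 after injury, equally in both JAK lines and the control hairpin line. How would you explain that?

The first thing to weigh is how much JAK, Hopscotch, survives the RNAi. A little kinase can phosphorylate a lot of STAT, and a 24-hour endpoint could hide a slower response. To explain your result, though, both hairpins would have to leave enough activity for a completely normal rise, despite Dicer-2 and sustained expression. If the response depended on JAK, I would more readily expect some blunting in at least one line. Residual activity remains a credible second explanation, since the hairpins share a driver and neither removes protein already made.

I'd also consider what differs between cut and uncut cells besides neuronal signalling. STAT-GFP under its own regulatory region can appear in neighbouring epidermis and glia, which respond to wounds and are untouched by neuronal RNAi. Their fluorescence would not cancel in your ratio. However, to mimic a doubling, it would have to add about as much signal as the neuronal nucleus already has, while sparing the surrounding cytoplasm. That is unlikely in confocal sections through an identified nucleus, provided you exclude overlapping nuclei. A uniform rise in reporter expression would largely cancel, and the control hairpin accounts for general effects of RNAi.

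My preferred explanation is therefore that injury drives STAT into the nucleus by a route needing little or no neuronal JAK. Flies have no second JAK to compensate, but another kinase such as Src, or altered nuclear import or retention downstream of DLK/JNK injury signalling, could do it. Your result would not identify the route or show that the nuclear STAT is transcriptionally active. I'd report it as unaffected by JAK knockdown. Before claiming full independence, show that these hairpins block a JAK-dependent response in the same neurons, such as STAT entry driven by Unpaired, or repeat the cut in hop-null neuronal clones, where I would expect the rise to persist.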